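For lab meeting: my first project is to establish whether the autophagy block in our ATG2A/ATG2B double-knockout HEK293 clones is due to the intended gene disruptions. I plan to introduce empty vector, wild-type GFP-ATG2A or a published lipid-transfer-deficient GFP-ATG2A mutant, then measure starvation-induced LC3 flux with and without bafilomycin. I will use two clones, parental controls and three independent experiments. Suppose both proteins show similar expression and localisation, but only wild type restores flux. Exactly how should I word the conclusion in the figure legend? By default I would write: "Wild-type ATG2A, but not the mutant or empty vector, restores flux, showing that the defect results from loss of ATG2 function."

The proposed sentence assumes that the assay measures flux, that recovery is caused by the introduced ATG2A, and that this protein replaces a missing function instead of bypassing an unrelated defect.

The first two points are covered. Comparing LC3 with and without bafilomycin distinguishes turnover from simple accumulation, and parental cells define the normal response. Empty vector controls for the delivery procedure, while the similarly expressed and localised mutant argues against an effect of GFP or protein load.

Bypass is the strongest alternative. An off-target mutation might weaken another step in phagophore growth, and excess ATG2A might compensate by supplying more lipid. The mutant would fail in that situation too. However, this explanation requires a suppressible second lesion in both clones, and it requires that lesion, instead of the loss of both ATG2 paralogues, to account for the block. ATG2 is a core component of autophagosome formation, so the intended disruptions already predict both the defect and its rescue. Nothing in the stated results calls for a second lesion.

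The remaining concern is overstatement. Rescue by ATG2A alone does not establish the separate contribution of ATG2B, but the paralogues are largely redundant, and "ATG2 function" makes no claim about either individually. Likewise, the mutant could have a defect besides lipid transfer, but the sentence reports only its failure to rescue and does not assign a mechanism.

The risk of misattributing the block is low, and the default wording can be used as it stands: "Wild-type ATG2A, but not the mutant or empty vector, restores flux, showing that the defect results from loss of ATG2 function."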